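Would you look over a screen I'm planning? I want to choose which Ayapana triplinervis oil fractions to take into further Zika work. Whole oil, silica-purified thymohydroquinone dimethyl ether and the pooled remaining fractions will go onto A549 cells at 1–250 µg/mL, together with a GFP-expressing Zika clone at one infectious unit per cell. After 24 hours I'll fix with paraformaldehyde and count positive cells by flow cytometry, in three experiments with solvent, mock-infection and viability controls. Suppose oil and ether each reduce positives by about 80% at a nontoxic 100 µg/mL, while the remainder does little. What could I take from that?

At one infectious unit per cell, roughly 63% of cells should be infected initially. An 80% reduction leaves about 13%, equivalent to roughly sevenfold fewer successful infections, so saturation slightly understates the effect.

Could the reduction be peculiar to GFP? The ether at 100 µg/mL is about 0.5 mM, but this small aromatic absorbs in the ultraviolet, far from 488 nm, and free compound is largely washed away. Hiding four fifths of the positives would require severe dimming, which is unlikely in healthy cells. GFP matures in around an hour, well within the assay, and its accumulation depends on viral replication. The tag may slow the virus and shift potency, but it leaves the entry and replication machinery essentially the same.

Dose accounting also fits. The ether normally makes up most of this oil, so similar activity at equal mass is expected. The remainder is being tested at several times its share of the oil, making its inactivity more persuasive.

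The reasonable conclusion is that the ether is the main active constituent and the fraction to advance, while the remainder can be set aside. The screen shows reduced infection without identifying the step affected. An infectious-yield assay with untagged virus is the natural follow-up.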